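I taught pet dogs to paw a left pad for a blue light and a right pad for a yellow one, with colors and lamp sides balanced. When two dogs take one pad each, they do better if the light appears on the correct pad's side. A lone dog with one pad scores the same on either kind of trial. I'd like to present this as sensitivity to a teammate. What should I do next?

First count how often each lone dog paws for its own color and for the other. Dogs taught only to choose may paw every time, which guarantees 50% on both kinds of trial and hides any influence of position.

If both rates are near 100%, use a central lamp and reward both correct pawing and keeping still. Then retest alone and paired, confirming that the dogs still hold back selectively. The advantage may now emerge without a teammate. Reports are inconsistent on this, so find out in your dogs before claiming anything social.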